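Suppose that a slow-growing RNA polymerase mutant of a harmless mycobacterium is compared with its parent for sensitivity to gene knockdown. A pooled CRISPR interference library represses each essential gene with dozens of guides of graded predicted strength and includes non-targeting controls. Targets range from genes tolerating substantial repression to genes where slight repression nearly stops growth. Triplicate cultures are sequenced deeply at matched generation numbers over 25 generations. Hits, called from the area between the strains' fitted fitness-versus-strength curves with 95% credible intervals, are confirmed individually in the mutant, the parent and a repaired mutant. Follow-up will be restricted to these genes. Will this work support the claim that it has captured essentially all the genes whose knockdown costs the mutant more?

The mutant's slow growth could distort the comparison, since fewer divisions give guides less opportunity to deplete. Sampling at matched generations largely removes that problem. Likewise, the repression machinery and any inducer can burden cells, but your non-targeting guides supply a baseline within each strain. A secondary mutation could masquerade as an effect of the polymerase allele, and the repaired strain deals with that. Your confirmed hits should therefore be believable.

Completeness depends on whether every gene had a fair chance of becoming a hit. A guide reveals sensitivity by depleting its carriers, but in doing so it also uses up the range in which a difference can appear. For a tolerant gene, the parent might retain 80% of its fitness while the mutant retains 40%, across many guides, giving a large area between the curves. For a gene where slight repression nearly stops growth, even weak guides may put both strains near the floor. The mutant could fail at half the repression that stops the parent, yet the curves would separate only in a narrow interval that few guides sample.

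Deep sequencing cannot fully rescue this. An arrested clone halves in relative abundance with each population doubling, falling about a thousandfold in ten generations, so later samples contribute little. More fundamentally, two arrested clones look alike at any depth. Graded guides help, but their strengths are only predicted, and small errors matter most where the curve is steepest. The area will be small or uncertain, and its credible interval can include zero despite a real difference. Confirming only the hits never revisits those genes.

So no, I am fairly confident that this will not support the claim of capturing essentially all of them. The risk is systematic omission of the most vulnerable genes, potentially including transcription and translation machinery closely tied to your mutation. Claim a validated set among genes with measurable room for a difference, and report those near the floor in both strains as unresolved.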